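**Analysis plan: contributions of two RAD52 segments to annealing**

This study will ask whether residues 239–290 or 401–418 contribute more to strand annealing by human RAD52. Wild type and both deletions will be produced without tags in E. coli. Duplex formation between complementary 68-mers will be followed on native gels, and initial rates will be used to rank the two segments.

The customary analysis divides each mutant's rate by the wild-type rate at equal protein mass, which confounds lost residues with altered assembly. RAD52 can form open and closed rings that SDS-PAGE cannot distinguish. In one group's preparations, both deletions favour closed rings, which anneal less well and bind single-stranded DNA about an order of magnitude more weakly.

Because laboratories obtain different results, we will establish each protein's composition ourselves. High-resolution cation exchange will use 25 mM HEPES pH 7.0, reductant and 0.2–0.6 M NaCl, with peaks assigned by electron microscopy class averaging. Mixtures will be resolved by a five-column-volume hold at the leading, open peak before the gradient continues. Pools will be gel-filtered individually.

Every pool will be assayed with 0.33 nM strands in magnesium buffer. Nominal ring concentrations will assume ten subunits for open rings and eleven for closed. Titrations will begin below one ring per strand, as surplus protein inhibits.

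Proportions will be reported separately from rates. The segments will be ranked only on comparisons with wild type in the same form, with open pools as the primary analysis.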